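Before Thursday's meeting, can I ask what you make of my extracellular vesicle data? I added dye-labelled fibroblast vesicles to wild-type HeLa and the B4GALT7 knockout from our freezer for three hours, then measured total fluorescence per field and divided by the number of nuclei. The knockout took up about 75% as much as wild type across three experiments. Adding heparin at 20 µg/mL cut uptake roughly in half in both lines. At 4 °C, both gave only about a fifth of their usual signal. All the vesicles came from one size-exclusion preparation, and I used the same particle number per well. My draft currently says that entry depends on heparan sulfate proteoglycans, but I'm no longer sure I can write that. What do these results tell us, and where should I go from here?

I wouldn't write that yet. If the knockout is genuine, most uptake occurs without heparan sulfate (HS), and the 25% drop could also reflect chondroitin sulfate, since B4GALT7 is needed for both. Heparin inhibits both lines equally, so it may be coating vesicles or blocking other receptors. The 4 °C result suggests energy-dependent uptake without identifying a route.

In order, I would:

- Validate the knockout by flow with 10E4 antibody, using EDTA-lifted cells and heparinase-treated controls. A mixed or incomplete knockout could explain both the modest drop and the heparin sensitivity. If HS remains, sort or reclone.
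- Measure uptake after heparinase I/III treatment. A drop only in wild type supports an HS contribution, while B4GALT7 re-expression would test for clonal differences.
- Measure internalised signal by trypsinising before flow, including 30 and 60 minutes, since three hours may hide a rate difference.
- Run dye alone through the labelling and cleanup, since aggregates mimic vesicles, then repeat with two independent preparations.

For Thursday, try to get the staining done and say: "Vesicle-associated fluorescence was about 25% lower in B4GALT7 knockout cells. Heparin halved the signal in both lines, suggesting largely HS-independent uptake, pending validation of the knockout."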